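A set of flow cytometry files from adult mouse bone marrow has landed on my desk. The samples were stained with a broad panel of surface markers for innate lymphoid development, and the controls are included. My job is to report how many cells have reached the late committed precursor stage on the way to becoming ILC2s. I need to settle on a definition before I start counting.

Each file is a snapshot of cells changing their markers at different times. Uncommitted progenitors carry α4β7, PD-1 and IL18Rα. As they gain IL17RB, α4β7 declines, and it stays low while PD-1 disappears. ST2 arrives next, and only afterwards is IL18Rα lost.

That timing rules out two tempting shortcuts. A conventional α4β7⁺ progenitor gate would leave me hardly any late precursors once ST2⁺ cells were removed. An IL18Rα-negative gate would select for maturation, which my cells haven't reached.

So I'll count live single cells that are Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, whatever their α4β7 level, with boundaries drawn from fluorescence-minus-one controls. ST2 has to do the job of excluding ILC2s, since roughly one in twenty lacks CD25 and could pass for a rare precursor.

The ordering has little independent support, and the exact loss from an α4β7 gate is unknown. I can estimate that loss in these files by backgating. I'll report the count as a phenotype, because proving each cell's commitment would take clonal assays.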